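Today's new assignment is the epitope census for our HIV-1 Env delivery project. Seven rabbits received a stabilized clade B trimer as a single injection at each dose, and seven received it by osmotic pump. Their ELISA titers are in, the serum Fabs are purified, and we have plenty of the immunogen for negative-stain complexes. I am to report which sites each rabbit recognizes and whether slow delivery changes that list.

I need a second trimer before I start. Using only the immunogen could leave conserved gp41 responses unseen, making a difference in visibility look like an effect of the pumps. I will pick a related, native-like trimer that these rabbits never saw but their sera bind, and prepare two separate complexes per rabbit under identical conditions. The immunogen remains necessary for strain-specific gp120 sites. An epitope counts if either map shows it. I will compare delivery groups per probe and on the merged lists, marking blanks as undetected with these probes.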